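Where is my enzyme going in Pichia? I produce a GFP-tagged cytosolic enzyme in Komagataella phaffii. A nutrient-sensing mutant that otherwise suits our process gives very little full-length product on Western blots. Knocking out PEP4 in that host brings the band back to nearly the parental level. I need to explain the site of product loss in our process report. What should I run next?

Most people would reach for MG132 and, seeing no rescue, settle on the vacuole. However, the drug is informative only if it stabilizes a known proteasome substrate in your host, and even then you have not shown delivery. A PEP4 knockout can restore a protein with no sign that it enters the vacuole, perhaps because altered nutrient signaling stops marking it for destruction. Neither that mechanism nor its frequency is established.

Start at the microscope. Stain the parent and mutant, each with and without PEP4, using CMAC to mark vacuoles. Does the regained fluorescence lie inside them or in the cytoplasm?

Next, examine the mutant that still has Pep4. GFP withstands vacuolar proteases, so delivery should leave a glowing lumen and a roughly 27 kDa band. That band's share of the free plus full-length GFP signal should increase over the parent's and shrink in the knockout.

Finally, compare migration before and after treating lysates with phosphatase. If rescue removes phosphorylation, suspect signaling.

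Name the vacuole only when accumulation and GFP release agree. Otherwise, leave the site open.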